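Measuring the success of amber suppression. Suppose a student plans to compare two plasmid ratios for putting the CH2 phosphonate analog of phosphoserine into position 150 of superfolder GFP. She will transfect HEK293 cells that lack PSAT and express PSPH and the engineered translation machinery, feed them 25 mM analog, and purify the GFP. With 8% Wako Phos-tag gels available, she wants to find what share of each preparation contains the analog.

A reasonable first prediction is that the phosphonate, with its higher second pKa, will bind Phos-tag weakly. The student would then run the gel for a long time and seek a band between serine GFP and phosphoserine GFP. She would be looking in the wrong place. This analog form is by far the slowest of the three, and it becomes distinct while the other two still migrate as one. The shift requires the Phos-tag gel, although why it exceeds that of phosphoserine is an open question.

The measurement takes five steps.

First, load the two preparations beside serine, phosphoserine and analog versions of the same GFP made in E. coli. The analog standard defines the band to be scored.

Second, keep the run short. The manufacturer's setting of 25 mA for 100–120 minutes is the starting point, and the standards determine the final timing. The run is sufficient when the analog lies clearly above the merged serine and phosphoserine standards. Continuing until that pair resolves is useful only when they must be told apart, and there is some less certain evidence that it can make the analog band diffuse.

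Third, stain and image the gel within the linear range. Subtract background from the high band that lines up with the analog standard and from the lower band.

Fourth, calculate the incorporated fraction as upper / (upper + lower). If the intensities were 900 and 1,100 units, the fraction would be 900 / 2,000, or 45%. At this dose in these cells, expect roughly half of the GFP to remain in the lower band. That material has glutamine at the amber codon, even though it travels with the serine and phosphoserine standards.

Fifth, confirm the residue in the high band by tandem mass spectrometry.

The student should treat replicate transfections identically and choose the plasmid ratio that gives the larger upper-band fraction.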